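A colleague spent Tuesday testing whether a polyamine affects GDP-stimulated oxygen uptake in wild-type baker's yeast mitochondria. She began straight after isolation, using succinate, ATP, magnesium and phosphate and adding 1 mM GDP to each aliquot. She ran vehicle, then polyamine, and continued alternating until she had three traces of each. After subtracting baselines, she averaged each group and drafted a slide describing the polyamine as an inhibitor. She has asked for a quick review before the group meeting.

The slide is premature, because the control mean includes the preparation's first GDP trace. That trace can reach about 2.3 times baseline, whereas later aliquots settle near 1.25 times and stay there for hours. One increment five times the usual size, averaged into three controls, creates nearly 60% apparent inhibition without any drug effect. Alternation helps with gradual drift but cannot share out a single event.

She should plot the increments in run order, show the first separately, and see whether the two remaining controls agree. Any comparison with those controls is provisional.

For the repeat, she should designate an untreated opening trace for separate reporting and log all times from isolation. After 15–30 minutes, she should run vehicle until two successive increments agree within her usual repeatability. The balanced comparison follows, with enough replicates to resolve the smaller signal, and a last vehicle trace confirms stability.

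Simply starting later is not a proven substitute. The pattern is known from one laboratory and one strain, and elapsed time has not been separated from run order.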